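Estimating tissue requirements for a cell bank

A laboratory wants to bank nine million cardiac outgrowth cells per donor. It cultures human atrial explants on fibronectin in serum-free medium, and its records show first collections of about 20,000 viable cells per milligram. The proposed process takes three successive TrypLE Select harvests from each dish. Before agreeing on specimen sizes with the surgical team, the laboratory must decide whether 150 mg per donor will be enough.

Three equal harvests would just meet the target, but that calculation assumes that harvesting leaves the growth surface intact. About seven minutes of TrypLE appears sufficient to strip fibronectin. Serum would supply new attachment proteins, whereas defined medium may not, and matrix deposited by the cells cannot be relied on. Cells continue to emerge but clump or retreat into the tissue. With rinsing and refeeding alone, the laboratory should count only on the first three million cells, or request 450 mg.

To make repeated collection more dependable, restore the coating every time the explants remain in culture.

1. Aspirate the medium and wash with saline free of calcium and magnesium.
2. Lift the outgrowth with 1× TrypLE Select at 37°C, for no more than roughly seven or eight minutes.
3. Dilute and recover the cells, then wash out the enzyme without disturbing the explants.
4. **Cover the dish and tissue with 10 µg/mL fibronectin in saline for 30 minutes.** Start with 5 mL per 100 mm dish at 37°C. Alternatively, add fibronectin to the fresh medium at the same concentration.
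5. Remove any coating solution, feed with complete serum-free medium and incubate.
6. Collect again near confluence, usually after about a week. Aggregates surrounded by bare plastic should raise suspicion of failed adhesion before exhausted tissue.

No general recovery factor is established. The evidence is narrow, coating loss is inferred, and some serum-free setups perform well without recoating. The tissue request should therefore rest on a pilot. Divide tissue from several donors by mass among plain refeeding, recoating and supplemented medium, and compare viable cells per milligram and second-to-first harvest ratios. For the chosen process, calculate:

Required tissue in mg = target cell number ÷ sum of the measured yields per mg from all three harvests.

Add a margin for donor variation. A 150 mg specimen suffices only if that sum reliably reaches 60,000.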